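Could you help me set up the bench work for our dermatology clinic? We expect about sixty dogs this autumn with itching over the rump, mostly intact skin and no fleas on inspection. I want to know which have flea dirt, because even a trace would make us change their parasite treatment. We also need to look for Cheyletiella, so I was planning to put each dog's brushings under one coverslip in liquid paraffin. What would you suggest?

Keep half of each sample out of the paraffin for a wet-paper test. Slides alone may lose nearly half of your detectable positives, chiefly dogs with just one or two particles. Dissolved blood seems to be easier to spot than a fragment in oil.

1. Brush the whole dog vigorously with your fingertips over a clean surface. Discard hair and bloody crusts, then halve the debris, however clean it looks.
2. Spread one half over white blotting paper, apply three drops of water and allow ten minutes for drying.
3. Meanwhile, mount the rest. Scan the coverslip row by row at ×40 total magnification, with moderate light and the condenser lowered, for mites, eggs and dark red, comma-shaped or round particles.
4. Tap the paper from behind and inspect it for reddish halos.
5. Call the dog positive on even one halo or characteristic particle.

Look for bleeding scratches when only the paper is positive. Collect more debris if you still suspect mites after a negative slide. The published evidence is narrow, so tally your own disagreements between the tests.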